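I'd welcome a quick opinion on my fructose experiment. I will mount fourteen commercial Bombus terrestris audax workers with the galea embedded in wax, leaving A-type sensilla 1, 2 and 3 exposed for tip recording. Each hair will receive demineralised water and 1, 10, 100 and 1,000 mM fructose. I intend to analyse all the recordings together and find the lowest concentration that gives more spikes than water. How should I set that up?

Put all your recordings into one mixed model, with concentration as a fixed factor and bee as a random effect. Pooling becomes a problem on the worker galea when it includes sensilla 4–6, which fire more to plain water, giving spikes that sorting does not in practice separate from those of the main sugar neuron. Your mount exposes only sensilla 1–3, so those positions contribute nothing to your data. Go ahead as you intended, and report the lowest fructose concentration that exceeds water at post hoc p<0.05.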